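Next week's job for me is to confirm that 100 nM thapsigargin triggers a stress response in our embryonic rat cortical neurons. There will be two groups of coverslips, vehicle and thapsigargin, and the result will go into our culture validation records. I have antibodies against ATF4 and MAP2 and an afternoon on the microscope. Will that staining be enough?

I should go ahead and stain for ATF4, with MAP2 to pick out the neurons. Thapsigargin induces ATF4 robustly in these cells, so a rise over vehicle answers the question I've been given.

The time to want more would be when judging ISRIB. At 500 nM, in neurons stressed like mine, that drug can revive part of protein synthesis while ATF4 stays close to its stressed level, and so look useless when it isn't. The outcome differs by lab, and for that job I'd check our neurons for both translation and ATF4, stressed with and without ISRIB.

But neither of my groups gets an inhibitor, and I'm concluding nothing about one. I only need to see the response switch on. A translation assay would use up coverslips without being needed for that.

I'll fix both groups at six hours, stain them together, image them with identical settings, and compare nuclear ATF4 in MAP2-positive cells. If it is clearly higher with thapsigargin, I'll record the stress response as confirmed.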